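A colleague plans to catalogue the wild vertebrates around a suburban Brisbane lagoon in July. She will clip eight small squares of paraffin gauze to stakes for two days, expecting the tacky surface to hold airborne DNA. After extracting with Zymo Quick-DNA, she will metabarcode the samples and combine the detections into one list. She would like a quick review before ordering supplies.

Her list would make the lagoon look poorer in species than it is. She can expect roughly double the taxa from dry 7.5 × 7.5 cm cotton gauze on steel rings, extracted with DNeasy Blood & Tissue. Both changes matter, since cotton gains little with Zymo. Whether the difference comes from paraffin interference or from cotton's size and mounting is unsettled. She should order cotton and Blood & Tissue, hang more than twelve collectors if she can, and amplify each extract separately with Mamm02 and V12S-U.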